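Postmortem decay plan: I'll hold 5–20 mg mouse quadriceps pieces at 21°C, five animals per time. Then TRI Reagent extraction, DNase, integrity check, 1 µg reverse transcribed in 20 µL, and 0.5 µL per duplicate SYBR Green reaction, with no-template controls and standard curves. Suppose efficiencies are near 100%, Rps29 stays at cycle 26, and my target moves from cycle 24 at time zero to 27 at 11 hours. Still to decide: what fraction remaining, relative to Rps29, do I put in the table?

Let's put the arithmetic up first. Target minus Rps29 goes from −2 cycles to +1, a shift of three, and each cycle represents a doubling.

That method was built around intact RNA from fresh material. It relies on comparable reverse transcription and on signal coming from RNA. Does stored muscle qualify? Fragmentation can penalize long amplicons, or those far from an oligo(dT) primer, and loading a fixed microgram hides losses shared by all RNA. But muscle RNA usually remains quite usable over 11 hours at 21°C, we check its integrity, and Rps29 holds steady. We are also claiming only a relative change in amplifiable transcript.

Could genomic DNA be propping up the late signal? No-template controls wouldn't reveal it, and Rps29 has processed pseudogenes. However, to make a true sixteenfold fall look eightfold, DNA would have to supply half the late target signal, amplifying alone at about cycle 28. After phase separation and DNase, we would ordinarily expect it in the thirties or absent. At cycle 33, it would contribute under 2% of either signal. A few no-RT wells would confirm this cheaply, but we have no reason to apply a correction.

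So we enter 2^(−3) = 0.125, or 12.5% remaining at 11 hours, normalized to Rps29 and relative to time zero. That is an eightfold relative decrease.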